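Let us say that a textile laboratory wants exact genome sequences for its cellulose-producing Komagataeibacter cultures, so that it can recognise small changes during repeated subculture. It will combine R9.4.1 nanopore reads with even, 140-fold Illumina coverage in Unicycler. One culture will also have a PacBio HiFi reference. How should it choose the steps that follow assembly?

Nanopore reads are long but often miscount runs of one base. Illumina reads are accurate but align ambiguously in repeats. Correcting an assembly with either can therefore leave or introduce errors, and a later step can undo an earlier one's mistakes. Hence only finished pipelines should be compared.

In Salmonella Newport assembled by Unicycler from such reads, the nanopore corrector medaka adds errors, yet following it with the Illumina corrector NextPolish leaves several times fewer than NextPolish alone. Should Komagataeibacter respond likewise, using only NextPolish would leave avoidable errors resembling mutations.

So finish the reference culture's assembly with four NextPolish rounds, both with and without one prior medaka round matched to the basecaller. Align the results with MUMmer and score disagreements against well-supported HiFi sequence.

A technician asks, "Can we count on medaka helping, and what if it doesn't?"

No, the gain is unproven in this organism, and even good pipelines leave a few errors. If most disputed sites cannot be judged, exclude them from culture comparisons. If medaka wins most sites, use it throughout. If it ties or loses, use NextPolish alone.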